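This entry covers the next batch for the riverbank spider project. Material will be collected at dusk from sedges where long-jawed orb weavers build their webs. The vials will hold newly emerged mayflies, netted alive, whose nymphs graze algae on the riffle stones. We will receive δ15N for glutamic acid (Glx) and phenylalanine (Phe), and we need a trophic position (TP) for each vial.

1. Match the calculation to the animal in the vial. Streamside wolf spiders and long-jawed orb weavers appear to widen Glx−Phe by much less than 7.6‰, so their own step gets a working value of 1.89‰. This batch contains algae-grazing mayflies, whose food chain includes no spider step. Adding that term would inflate their TP by three quarters of a level.

2. Set the producer baseline, because algae and C3 plants start from different Glx−Phe values. Use β_mix = 3.4f − 8.4(1 − f), where f is the algal fraction of dietary protein. A wholly algal diet gives 3.4‰.

3. Gather the uncertainties, since analytical precision alone would make the intervals too narrow. Include the errors in the readings and f, with standard deviations of 0.6‰ for enrichment, 0.9‰ for algal β and 1.6‰ for any plant β.

4. Apply the standard equation, which is right for these grazers: TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix)/7.64. Enter that value and its propagated error in the batch record.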